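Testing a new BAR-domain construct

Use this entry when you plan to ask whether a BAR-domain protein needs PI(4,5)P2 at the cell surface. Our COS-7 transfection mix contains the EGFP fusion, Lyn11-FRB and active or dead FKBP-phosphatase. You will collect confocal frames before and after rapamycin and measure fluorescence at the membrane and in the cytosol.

1. Prepare extra wells of the fusion with and without Lyn11-FRB, matching expression, total DNA and timing. The anchor alone lowers localization of at least one lipid-binding protein, and both enzyme groups contain it.
2. Before rapamycin, compare L = 100 × M/(M + C), from mean membrane and cytosolic intensities. Do not normalize, because that makes a reduced baseline read 100%.

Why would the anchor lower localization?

The cause is unknown. Soluble mCherry produces no clear loss, which argues against co-transfection in general being responsible.

3. Image free EGFP, because even unbound protein scores above zero. If your baseline is unchanged and well above this floor, interpret the movie as testing retention over minutes.
4. Give lipid reporters their own wells, since several can also reduce localization.
5. If the anchor lowers L, log a negative movie as inconclusive. Leave the anchor out and express constitutively active 5-phosphatase IV for 14 hours, beside inactive-enzyme and fusion-only wells. Confirm PI(4,5)P2 reporter release and phosphatidylserine reporter retention, then count loss specific to active enzyme as evidence of direct or indirect dependence.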